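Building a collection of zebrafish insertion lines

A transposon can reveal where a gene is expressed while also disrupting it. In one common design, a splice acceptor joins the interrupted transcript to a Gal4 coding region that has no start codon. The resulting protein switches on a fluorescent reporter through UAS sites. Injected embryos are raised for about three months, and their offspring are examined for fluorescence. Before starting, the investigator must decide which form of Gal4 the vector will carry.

Many investigators choose Gal4-FF because overexpressed Gal4-VP16 is toxic, but this precaution can cost them the whole screen. The trap supplies only as much activator as the host gene makes, and attaches another protein to it. An attenuated activator probably cannot produce a visible signal with both handicaps. Meanwhile, overt toxicity has not been apparent even in bright Gal4-VP16 fusion lines.

Make Gal4-VP16 the default, and require any weaker candidate to match it in embryos:

1. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA.
2. Photograph all groups at three days using the same settings.
3. Check that embryos lacking transposase are dark. With transposase, almost all should have fluorescent cells, and 20–30% should show bright or widespread expression.
4. Redesign a dim vector, since extra founders may not compensate. From a good vector, raise the brightest 20–30%, allowing about seven founders per line.

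This preference rests on a single backbone, and its explanation is inferred, so the direct comparison matters. Gal4-FF works well when it has its own start codon.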